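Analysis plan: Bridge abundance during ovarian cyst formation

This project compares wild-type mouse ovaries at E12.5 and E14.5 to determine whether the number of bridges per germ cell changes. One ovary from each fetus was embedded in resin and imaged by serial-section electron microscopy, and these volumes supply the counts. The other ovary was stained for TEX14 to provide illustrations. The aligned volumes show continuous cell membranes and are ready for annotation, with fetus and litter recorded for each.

These counts arise when an annotator follows germ-cell membranes through consecutive electron micrographs and finds a channel of cytoplasm, bordered by a dense rim, joining two cells. A bridge is recognized by its structure.

Age comparisons go wrong when detection instead depends on TEX14 staining. That protein accumulates after a bridge forms, so it reveals only about half of bridges at E12.5 and most at E14.5, which can imitate a rise in connectivity. Fluorescence counts should therefore use RacGAP to find bridges and TEX14 to grade maturity. Our counts come from electron microscopy, where a bridge is visible whether or not it has acquired TEX14. We will compare the counts directly, without an added marker or correction.

1. We will code the volumes to conceal age and apply the same sampling and boundary rules throughout.
2. We will identify germ cells by their morphology and count those within each sampled volume to obtain N.
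3. We will count bridges between germ cells in that volume to obtain B, following each through adjacent sections so that it is recorded once. Remnants that do not join two cells will be excluded.
4. A second annotator will independently score a subset from each age, and disagreements will be resolved before decoding.
5. We will calculate B/N for each ovary as bridge abundance. We will also give 2B/N as connections per cell, since each bridge serves two cells.
6. We will estimate the difference in B/N between ages with a confidence interval, treating fetuses as replicates and accounting for shared litters.

A clear difference will be interpreted as a change in bridges per germ cell. If the interval includes zero, we will state how large a change remains compatible with the data. The fluorescence illustrations will be captioned as TEX14-positive bridges and will contribute no numbers to the comparison.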